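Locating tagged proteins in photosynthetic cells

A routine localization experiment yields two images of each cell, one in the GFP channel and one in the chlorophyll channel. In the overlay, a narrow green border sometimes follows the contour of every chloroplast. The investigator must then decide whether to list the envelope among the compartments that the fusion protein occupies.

An envelope assignment requires lifetime or spectral evidence that the border is GFP. Although chlorophyll emission peaks in the red, chloroplast autofluorescence can produce a green border at ordinary GFP settings, so neither color nor shape is diagnostic. Measure green-channel lifetimes at the border, inside the chloroplast and in a structure known to contain GFP. The border should match that GFP reference, typically 2–3 ns, whereas autofluorescence is usually shorter-lived. Alternatively, unmix emission spectra against GFP and unlabeled chloroplasts. Only after confirming GFP should markers be used to identify the membrane.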